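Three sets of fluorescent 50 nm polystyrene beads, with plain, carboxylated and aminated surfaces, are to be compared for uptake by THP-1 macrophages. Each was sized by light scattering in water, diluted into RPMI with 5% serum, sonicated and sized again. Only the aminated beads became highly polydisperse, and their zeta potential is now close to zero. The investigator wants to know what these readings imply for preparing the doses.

The natural first move is to subtract the water reading from the final reading and attribute the difference to medium. But two things happened between those readings.

Let W be the polydispersity index in water, V the index after vortexing in medium, and S the index after sonication in medium. As simple bookkeeping,

S − W = (V − W) + (S − V).

The first bracket reflects entering the medium, including serum's own scattering. The second reflects sonication. Without V, they cannot be separated.

Zeta potential cannot supply V, because nearly neutral aminated beads can initially stay mostly single. Nor can the other beads, because sonication that suits them can aggregate aminated ones. The mechanism and generality are uncertain, so V must be measured.

Therefore, halve each fresh dilution, vortex one half, sonicate the other, and size both immediately alongside bead-free medium. If V is reproducibly around 0.2 or lower, with one main peak near bead size, vortexing suffices. A much higher S implicates sonication. If both are high, examine medium, concentration and stock. Since V rises with time for aminated beads, dose promptly and remeasure at harvest.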